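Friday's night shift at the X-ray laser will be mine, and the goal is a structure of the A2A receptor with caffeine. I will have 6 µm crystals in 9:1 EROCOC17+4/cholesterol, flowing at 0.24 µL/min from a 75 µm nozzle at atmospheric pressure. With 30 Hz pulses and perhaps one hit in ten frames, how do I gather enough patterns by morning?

The setting to change is injector temperature. With this sample and so few hits, 4 °C delivers close to twice the indexed patterns I would get at the routine 20 °C. A smaller fraction of hits will index, so I should track indexed patterns per hour. Reflection measurements rise by only about a third, so I will let the merging statistics tell me when to stop. How much comes from a thicker stream, and how much from its staying in the beam, remains unsettled. Either way, I will insulate the injector and collect at 4 °C.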